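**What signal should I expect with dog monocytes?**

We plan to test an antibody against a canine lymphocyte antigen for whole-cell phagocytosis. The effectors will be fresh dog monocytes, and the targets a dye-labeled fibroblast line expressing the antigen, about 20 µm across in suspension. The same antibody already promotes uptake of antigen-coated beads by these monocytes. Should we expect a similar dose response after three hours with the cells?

**Best answer**

Between those two assays, the object to be eaten goes from a speck to something broader than the eater. Receptor binding can start engulfment, but finishing it takes enough membrane to seal around the object. Success with beads doesn't establish that.

Your fibroblasts could therefore give a weak or flat curve, and you might conclude that the antibody cannot clear lymphocytes, which are much smaller. Human monocytes can show such a split, taking up HIV-infected primary CD4+ T cells but not the larger CEM-NKr line. Size is probably responsible, although labs don't all get the same result. I can't give you a cutoff or a percentage for dog cells.

Use primary dog lymphocytes that carry the antigen as your default, and test the fibroblasts beside them. Confirm antibody binding to both, then use the same monocytes, titration and isotype control, starting at three effectors per target. Exclude attached cells with a target surface stain or imaging. If uptake rises with dose only for lymphocytes, drop the line and measure the antibody on those.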